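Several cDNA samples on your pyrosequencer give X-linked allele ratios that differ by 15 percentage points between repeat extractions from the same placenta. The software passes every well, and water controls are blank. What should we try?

The likeliest cause is the placenta itself, if each extraction used a different piece. X-inactivation occurs in large clonal patches in the villi, so neighbouring pieces can easily differ by 15 points. Next come too few cDNA templates and contamination with maternal tissue or genomic DNA. Passing wells and blank water controls exclude none of these.

The quickest test is to take two discordant RNAs and run three separate reverse transcriptions from each, with duplicate PCRs. Include no-RT controls and heterozygous fetal DNA, which should read near 50:50. Replicates should agree within about five points.

If each RNA is consistent but the two still differ, change the sampling. Take villi from at least four to six widely spaced sites at a consistent depth, trim off the decidua and rinse well in cold PBS. Pool equal amounts of RNA for an overall ratio, or measure sites separately if patchiness matters. STR typing of DNA from the same pieces will reveal maternal contamination.

If replicates scatter, check RNA integrity and template abundance by qPCR. A Cq above about 30 suggests sampling noise, so use more cDNA or a better-expressed gene subject to inactivation, since extra cycles won't help. A signal without RT calls for DNase treatment and intron-spanning primers.

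For future extraction replicates, homogenise once and split the lysate, so that both contain the same mixture of clones.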